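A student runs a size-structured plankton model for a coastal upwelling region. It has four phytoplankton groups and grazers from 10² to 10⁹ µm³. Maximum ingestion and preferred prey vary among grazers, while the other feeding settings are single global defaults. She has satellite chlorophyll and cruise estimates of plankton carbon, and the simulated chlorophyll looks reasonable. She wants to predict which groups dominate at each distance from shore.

**1. Which detail deserves attention first?**

Grazers spanning seven orders of magnitude in volume inherit one low-prey refuge, the rule that reduces feeding when food is scarce. This probably overprotects tiny cells, already the best nutrient competitors. Cyanobacteria can then dominate even inshore, leaving diatoms scarcest despite reasonable chlorophyll.

**2. What should she change?**

She should give each grazer a threshold T = a·V^0.27 mmol C/m³, where V is its volume in µm³ and a = 0.012. With F as its total preference-weighted prey biomass, excess food is X = max(F − T, 0). Specific ingestion, divided among prey, becomes gmax·X/(X + k)·(1 − exp(−ΛX)), with maximum rate gmax, half-saturation constant k and Λ = 1 m³/mmol C. Small grazers can now crop small cells while diatoms accumulate.

**3. How can she tell whether it helped?**

The scaling lacks experimental confirmation, so she should also run a = 0.025 and a shared threshold, changing nothing else. She should judge each against observed cross-shore group biomass and the zooplankton-to-phytoplankton carbon ratio.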